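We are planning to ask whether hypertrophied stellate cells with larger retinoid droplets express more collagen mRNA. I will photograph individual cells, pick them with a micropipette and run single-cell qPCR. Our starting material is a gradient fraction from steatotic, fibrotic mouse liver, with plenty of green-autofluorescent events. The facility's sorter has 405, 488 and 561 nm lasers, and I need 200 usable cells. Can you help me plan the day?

Put an upper limit on side scatter and collect the medium band of the green-bright cells. The most granular events look like the best source of large droplets, but they mostly emerge opaque and diffusely fluorescent. They would pass a purity check and leave you no droplets to measure.

After removing debris and doublets, display linear side scatter from your 561 nm laser against logarithmic green fluorescence excited at 488 nm. The linear axis makes the bands easier to separate. Set the green threshold above healthy-liver cells and the dim population. Sort samples of the medium and high bands, examine 100–200 cells from each by phase contrast and fluorescence, and draw the limit where opaque cells take over. Do this on your own material, since support for the boundary is limited.

Roughly half the medium band will be usable, so allow 400–600 events before handling losses. The minimum is 200 divided by the product of your intact fraction and measured recovery. Pick only cells with distinct droplets, and photograph and lyse them that day.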